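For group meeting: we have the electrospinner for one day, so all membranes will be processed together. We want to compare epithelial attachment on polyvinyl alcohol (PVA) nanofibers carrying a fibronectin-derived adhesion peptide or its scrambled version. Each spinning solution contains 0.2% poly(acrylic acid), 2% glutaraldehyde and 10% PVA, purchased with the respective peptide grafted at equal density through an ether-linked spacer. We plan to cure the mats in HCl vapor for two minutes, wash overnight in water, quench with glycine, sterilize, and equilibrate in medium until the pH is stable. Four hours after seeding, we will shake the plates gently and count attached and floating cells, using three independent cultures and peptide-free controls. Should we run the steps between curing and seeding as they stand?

The steps between curing and seeding must leave a stable, nontoxic mat with its peptide still attached, so the first concern is whether the overnight wash removes the very thing being compared. A short peptide merely blended into PVA would escape readily from swollen nanofibers. These peptides, however, are grafted through an ether linkage, which withstands water and should withstand two minutes of HCl vapor. Appreciable hydrolysis of the peptide backbone also requires much longer or hotter treatment.

The peptide could still leave with its polymer if the mat dissolved. Yet 2% glutaraldehyde is about 0.2 M, against roughly 2.3 M hydroxyl groups in 10% PVA, so even partial reaction should give many crosslinks per chain. Any loss of loose chains should be similar for the two equally grafted polymers, and a gross curing failure would be visible in the wash.

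Glutaraldehyde might also modify peptide amines. The acid cure protonates those amines and favors acetal formation with the far more abundant hydroxyls. Some reaction in the spinning solution remains possible, but it would precede the steps in question, and altering the wash would not prevent it. Leftover aldehyde matters more here, because it could injure cells or anchor proteins from the medium and blur the sequence effect. Washing removes the free reagent, and glycine caps the bound aldehydes before the mats meet medium, so the order is right.

Acidity is the next candidate, since poly(acrylic acid) can retain protons through a water wash and release them in culture. It makes up only about 2% of the polymer, and equilibrating in medium until the pH is stable directly exhausts that reservoir. Its remaining negative charge is common to both mats, as is the sterilization step.

Finally, processing everything together means that the three cultures measure biological variation on one fabrication batch. That limits claims about manufacturing reproducibility, but suits a matched comparison of sequences. The scrambled and peptide-free mats will reveal background attachment, while counting floating cells as well as attached ones accounts for differences in seeding.

None of these concerns calls for a change. Run the steps between curing and seeding as they stand.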